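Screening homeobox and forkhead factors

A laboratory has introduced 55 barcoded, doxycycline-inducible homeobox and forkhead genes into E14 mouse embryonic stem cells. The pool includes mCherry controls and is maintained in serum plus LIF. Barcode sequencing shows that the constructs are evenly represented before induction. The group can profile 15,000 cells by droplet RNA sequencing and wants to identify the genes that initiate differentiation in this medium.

Add doxycycline one morning and collect the cells the next, about 24 hours later. Strong factors alter expression broadly within 12–24 hours, even with LIF present. Thereafter, slower division and increased death shrink their share of the growing pool. A conventional three-day induction can therefore leave the best candidates with too few cells to test, although nearly all 55 barcodes remain detectable. If funds permit, add a 72-hour sample for slower genes, but retain every first-day hit, including those that later vanish.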